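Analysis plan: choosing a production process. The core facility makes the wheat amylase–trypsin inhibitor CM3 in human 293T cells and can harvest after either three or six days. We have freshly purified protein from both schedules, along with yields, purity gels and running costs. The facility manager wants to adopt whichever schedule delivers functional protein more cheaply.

The usual measure of functional yield would be amylase or trypsin inhibition, but even fresh 293T-derived CM3 can lack both activities. Both schedules could score zero, leaving cost per unit undefined. We will instead measure α-glucosidase inhibition, the best-supported activity for this subunit and host.

We will preincubate 50 µL of each CM3 dilution with 50 µL of yeast α-glucosidase (about 0.1 U/mL in 100 mM phosphate, pH 6.8) for 15 minutes at 37 °C. After adding 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, we will follow absorbance at 405 nm for 20 minutes. With no-enzyme slopes subtracted, inhibition is 1 − (rate with CM3 / rate with matched buffer).

Because the evidence is limited, a pilot must first show dose-dependent inhibition by CM3, inhibition by acarbose and none by a mock purification. If CM3 does nothing, we will try another α-glucosidase source before judging either harvest.

Functional yield will be purified mass divided by IC50, the concentration that halves the rate. We will recommend the schedule with the lower cost per unit of functional yield.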